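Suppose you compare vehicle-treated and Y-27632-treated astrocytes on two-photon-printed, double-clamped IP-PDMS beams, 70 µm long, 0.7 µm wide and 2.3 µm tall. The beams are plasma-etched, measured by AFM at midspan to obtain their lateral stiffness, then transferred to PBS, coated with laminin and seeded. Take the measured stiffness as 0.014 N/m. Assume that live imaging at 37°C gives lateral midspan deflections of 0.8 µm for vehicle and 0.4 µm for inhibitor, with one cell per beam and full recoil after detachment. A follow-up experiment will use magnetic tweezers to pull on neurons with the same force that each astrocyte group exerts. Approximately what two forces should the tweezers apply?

We can start with Hooke's law, which gives 11.2 nN for vehicle and 5.6 nN for inhibitor. One cell per beam lets us assign each deflection to a cell, and full recoil argues against permanent deformation. But we also need the beam to be linear, and to have the same stiffness under the cell as under the AFM.

Let's see what that stiffness implies. For a double-clamped beam, k = 192EI/L³, and our lateral I is about 0.066 µm⁴. Getting 0.014 N/m requires a modulus near 380 MPa, whereas the nominal value for IP-PDMS, from memory, is about 15 MPa. Something beyond bending of the ordinary elastomer seems to dominate. Plasma etching is a likely contributor because, besides thinning a silicone, it leaves a stiff, hydrophilic, silica-like skin and can introduce shrinkage stress.

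We then put that calibrated beam into warm saline. The laminin layer should be too soft to carry much load, but water can soften or swell the oxidized material, and warming relaxes tension. If tension supplies the stiffness, it corresponds to only about 1% strain, so slight expansion could remove much of it. Recoil would not reveal this change.

Can we at least keep the twofold ratio? Our larger deflection exceeds the beam's width, so stretching matters. For a uniform, unstressed beam, we multiply the linear force by roughly 1 + 0.75(δ/w)², obtaining 22 and 7 nN. A strongly pretensioned beam would stay nearly linear. Even the ratio therefore depends on the beam's state in culture.

We cannot yet specify the two forces, and using 11 and 5.6 nN risks a severalfold error. We should measure lateral force against deflection on identically etched, coated, cell-free beams in medium at 37°C after a matching soak, then set the tweezers to the forces found at 0.8 and 0.4 µm.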